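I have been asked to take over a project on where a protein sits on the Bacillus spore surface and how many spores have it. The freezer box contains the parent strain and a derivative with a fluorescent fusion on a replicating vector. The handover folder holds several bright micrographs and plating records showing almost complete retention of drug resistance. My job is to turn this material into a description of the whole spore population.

I cannot get a labeled percentage from those plates. Even above 99% retention, plasmid fusions can leave plenty of spores dark, since carrying a marker does not guarantee making and attaching the protein. I need to integrate one copy at a neutral locus with its native expression signals. That should be dimmer but label more than 90%, although the evidence covers only one species' exosporium. To check, I will choose a few hundred spores per strain in brightfield, score fluorescence against the parent, and divide positives by all spores chosen.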